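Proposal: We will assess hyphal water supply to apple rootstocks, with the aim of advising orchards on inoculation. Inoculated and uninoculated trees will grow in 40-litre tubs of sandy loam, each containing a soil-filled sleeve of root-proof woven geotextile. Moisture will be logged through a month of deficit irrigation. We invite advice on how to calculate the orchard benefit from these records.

Review: The calculation must allow for a layer that lies in the flow path during the test and is absent afterwards. Such a layer can depress the control's performance, so that a treatment which only cancels its effect seems to deliver something extra.

Root-exclusion mesh can do this in drying loam, resembling a partial air gap even when soil is packed on both sides. The soil probably retreats from it, and hyphae appear to bridge it. Your fabric and sandy loam may or may not do likewise. If they do, wet control sleeves would lead you to oversell inoculation.

I recommend adding fungus-free evaporation cores, 5 cm tall at tub density, half with geotextile at mid-height. Saturate them, track their weight, and compare potentials 1.25 cm above and below the middle across the moisture range of the tubs. If the fabric makes no difference, no correction is needed. Otherwise, log moisture outside the sleeves too, and predict inside values with and without fabric. Controls should agree with the former, and your claim of extra extraction should rest on inoculated sleeves drying beyond the latter.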